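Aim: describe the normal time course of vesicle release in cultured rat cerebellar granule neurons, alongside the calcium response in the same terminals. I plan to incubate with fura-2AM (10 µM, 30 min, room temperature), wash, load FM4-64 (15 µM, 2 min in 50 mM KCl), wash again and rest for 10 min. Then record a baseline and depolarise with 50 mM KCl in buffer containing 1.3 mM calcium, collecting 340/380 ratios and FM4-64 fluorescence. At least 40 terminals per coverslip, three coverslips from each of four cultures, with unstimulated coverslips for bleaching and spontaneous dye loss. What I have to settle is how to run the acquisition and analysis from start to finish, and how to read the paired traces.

The straightforward reading is that the 340/380 rise reports calcium and FM4-64 loss reports release from labelled vesicles.

Could fura-2 buffer calcium enough to distort release? It could after a single action potential, but sustained KCl-driven influx should load the indicator within roughly seconds, whereas destaining takes tens of seconds. Any effect should mostly concern the onset.

Acquire 340, 380 and FM4-64 images sequentially every 1–2 seconds, using separate emission filters and minimal illumination. Record 30–60 seconds of baseline and about two minutes of KCl, then stimulate again to define residual staining. Correct drift, select puncta on baseline images and use identical regions in all channels. Subtract background before taking ratios, normalise FM4-64 to baseline and correct it using the unstimulated coverslips. Extract calcium peak and plateau, fractional dye loss and destaining half-time, summarising by culture (n = 4).

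The straightforward reading holds at this timescale. Expect a rapid calcium rise towards a peak and plateau, with slower dye loss reflecting cumulative release during sustained depolarisation.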